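Keeping a small noncoding RNA with ribosomes in sucrose gradients

A native gradient can miss an RNA's association with ribosomes. In cultured human cells, BC200 associates with ribosome-containing complexes, yet without fixation it runs as one light peak, apart from several known protein partners. Raising formaldehyde to 2%, considerably more than is usual for fixed gradients, moves progressively more into subunit and polysome fractions and restores comigration with those partners. The contacts may break during lysis or centrifugation, but this has not been shown, and part of the gain could be capture of bystanders. Cross-linking may also be incomplete, so report comigration rather than the share bound in cells.

Titrate formaldehyde on retention of your RNA, accepting broader absorbance peaks. Bench experience suggests that lysis becomes inefficient above 2%, so let your own yields set the ceiling. Whether the shift extends to other RNAs, neurons or tissues is not established.

For a workable preparation, treat two 80% confluent 15 cm dishes with 100 µg/mL cycloheximide for 5 minutes, and keep it present afterwards. Rock for 10 minutes at room temperature in serum-free medium with methanol-free formaldehyde. Add glycine to 100 mM and wash twice in cold PBS. Resuspend in 5 mM Tris pH 7.5, 2.5 mM MgCl₂ and 1.5 mM KCl, with DTT and protease and RNase inhibitors. Add Triton X-100 and deoxycholate, conventionally 0.5% each. Sonicate on ice with a microtip, five times for 10 seconds at about 30% output. Polysomes fixed at 2% remain detectable after this treatment.

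Clear for 10 minutes at top speed and filter at 0.45 µm. Load on 10–50% sucrose in 20 mM HEPES pH 7.6, 100 mM KCl and 5 mM MgCl₂, with inhibitors. Spin for 2.5 hours at 32,000 rpm in an SW32 rotor. Mix 400 µL of each fraction with 200 µL of 3× PBS, 6% sarkosyl, 30 mM EDTA and 5 mM DTT. Add 0.4 mg proteinase K and shake for an hour at 42°C, then an hour at 55°C, before purifying RNA.

Compare 0, 0.5, 1 and 2%, measuring lysis yield and the share at 40S or heavier for your target and an unrelated, similarly abundant cytoplasmic small RNA. If only the target shifts, use the lowest dose giving near-maximal retention and good lysis. If both shift alike, suspect bystanders and lower the dose. If both stay light, do not claim association.

If your target already runs with ribosomes unfixed, keep native gradients. Otherwise, if you cannot titrate, start at 2%. Before claiming association from fixed samples, confirm it without fixation, for example by pulling down aptamer-tagged RNA alongside the aptamer alone and blotting for ribosomal proteins.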